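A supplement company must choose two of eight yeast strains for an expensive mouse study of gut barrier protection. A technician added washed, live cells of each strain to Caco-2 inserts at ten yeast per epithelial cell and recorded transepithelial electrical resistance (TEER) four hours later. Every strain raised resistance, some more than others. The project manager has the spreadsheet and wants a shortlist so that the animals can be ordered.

**Question 1. Which two strains do these readings justify advancing?**

They justify no shortlist. Live yeast tend to lift Caco-2 resistance for roughly six hours whether they are harmless or damaging, and the lift can hide junctions that are coming apart. Yeast collecting on the surface may add their own resistance, although this is unproven and metabolism may contribute. The top scorer could therefore be a strain that weakens the barrier. No established correction can rescue the ranking.

**Question 2. What measurement should decide the shortlist?**

The strains should be ranked by how much tracer they let through. Qualify fresh monolayers by TEER before inoculation. Test each strain at 0.1 and 10 yeast per cell, alongside yeast-free controls and a known harmless yeast. Add Lucifer Yellow apically at 1 mg/mL with the inoculum. Measure basal fluorescence, F, at the start and every hour for at least seven hours, exciting at 425 nm and reading at 540 nm. Since healthy monolayers pass some dye, calculate:

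Relative flux = 100 × (treated F(t) − F(0)) / (control F(t) − F(0)).

Values reliably below 100 support tightening, while values reliably above it indicate leakage. Set the endpoint from a pilot time course, because dye builds up slowly and an early lack of difference settles nothing.

**Question 3. What should be confirmed before ordering animals?**

Run a cell-death assay over the same hours, since leakage points to junctions only if the cells are intact. Blot membrane-enriched extracts for ZO-1 and occludin at two, four and six hours, and inspect ZO-1 staining for gaps, broadening or zigzag borders. Advance strains with reduced flux and preserved junction proteins, whatever their resistance rank. Some may truly tighten the barrier, but it is also possible that none will qualify. These cultures lack mucus and flow, so protection in mice remains to be tested.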